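Cycling a protective drug lets researchers injure a rodent's liver enough for human cells to colonise it. In mice, falling weight tells them when to resume protection. Many rats die under that rule, probably because they deteriorate faster, so rats need a schedule calibrated for them.

Borrowed expectations can also be too gloomy. DNA repair templates matching far from a cut yield many more edited survivors in Plasmodium knowlesi than other organisms would suggest, probably because a competing repair route is missing. Both errors come from treating one organism's numbers as everyone's.

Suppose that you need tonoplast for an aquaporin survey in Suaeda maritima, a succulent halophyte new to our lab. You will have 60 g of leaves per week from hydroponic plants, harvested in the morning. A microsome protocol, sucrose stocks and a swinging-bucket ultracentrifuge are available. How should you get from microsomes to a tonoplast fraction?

Any ready-made recipe brings another species' numbers along. The customary 22% sucrose step presumes a membrane density, as the rules above presume rates of decline or repair. Tonoplast is not invariably lightest: in Salicornia bigelovii shoots it bands at an estimated 26–31% (1.11–1.13 g/mL), so that step would lose most of it. Suaeda may do likewise, making aquaporins seem scarce. Find out as follows.

1. Match the homogenization buffer to the sap's osmolality.
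2. Spin microsomes on continuous 20–45% (w/w) sucrose at 100,000 × g for about 14 hours at 4°C.
3. Read twelve fractions by refractometry, and probe each for V-ATPase and for plasma membrane, thylakoid, endoplasmic reticulum and mitochondrial markers.
4. Set steps immediately either side of the measured V-ATPase peak, and collect their interface.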